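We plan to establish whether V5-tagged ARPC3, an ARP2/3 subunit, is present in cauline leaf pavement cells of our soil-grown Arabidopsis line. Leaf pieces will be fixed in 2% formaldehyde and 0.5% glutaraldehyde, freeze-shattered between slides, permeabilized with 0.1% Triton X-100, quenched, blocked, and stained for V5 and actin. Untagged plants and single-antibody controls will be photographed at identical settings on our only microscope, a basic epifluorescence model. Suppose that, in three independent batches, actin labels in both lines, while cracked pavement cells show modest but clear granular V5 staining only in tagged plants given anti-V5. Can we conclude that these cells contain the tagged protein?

The inference requires that the granules reflect bound antibody, that binding depends on the V5 tag, and that the signal comes from pavement cells.

The strongest alternative is autofluorescence. Glutaraldehyde generates fluorescent products that quenching may not fully remove, leaves contain fluorescent plastids and wall compounds, and a basic epifluorescence microscope cannot unmix them. A transgenic line under mild stress could even accumulate more fluorescent granules than its untagged counterpart. Those granules, however, would also appear in tagged tissue without anti-V5. They do not, at identical settings and across three independent batches. The actin-only control likewise excludes bleed-through from the actin channel and stray binding of the detection reagents.

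Fractured walls or residual aldehydes could instead trap anti-V5, or the antibody could recognize a native plant protein. Either mechanism predicts staining in cracked cells of untagged plants. Those cells are negative, and their actin labelling shows that the tissue was accessible to staining reagents. Restriction of the signal to cracked cells is expected, since intact walls and cuticle exclude antibodies and Triton does not remove that barrier.

Widefield imaging does collect light from underlying mesophyll, but out-of-focus sources produce a diffuse haze, which poorly explains clear granules within recognizable cracked pavement cells. Cleaved V5 is also an unpersuasive explanation, since such a short free peptide is unlikely to persist and would itself have come from the fusion protein. Modest intensity is reasonable for a subunit of a fairly scarce complex. Fixation could influence the granular pattern, but the claim concerns presence and does not depend on the granules being native structures or assembled complexes.

The existing controls leave little risk of a false positive. On the stated results, it is sound to conclude that these pavement cells contain V5-tagged ARPC3, without further experiments.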